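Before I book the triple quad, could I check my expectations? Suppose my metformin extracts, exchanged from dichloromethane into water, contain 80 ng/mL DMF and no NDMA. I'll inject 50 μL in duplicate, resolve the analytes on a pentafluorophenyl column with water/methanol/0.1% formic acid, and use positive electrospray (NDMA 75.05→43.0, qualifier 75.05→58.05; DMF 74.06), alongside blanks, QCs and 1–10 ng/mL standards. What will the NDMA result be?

The question turns on whether DMF can produce a signal at NDMA's mass, in its transitions and at its retention time. Protonated DMF at m/z 74.06 is rejected by a properly tuned quadrupole at unit resolution, but nearly 4% of DMF is one mass unit heavier, mainly through carbon-13 and partly through nitrogen-15. At 80 ng/mL, this amounts to roughly 3 ng/mL of material at m/z 75.06, which the first quadrupole cannot distinguish from NDMA. That lies within the calibration range, so the concern deserves a closer look.

To read as 1 ng/mL NDMA, however, this material would need about a third of NDMA's response in the 75→43 transition and would also have to coelute. Protonated DMF fragments largely by losing carbon monoxide, which takes the heavy ions to m/z 46 or 47, leaving only minor routes to 43. The qualifier, corresponding to loss of OH from protonated NDMA, adds further discrimination. Most importantly, the method resolves the two compounds on the column, so any DMF isotope response falls at DMF's retention time, outside the NDMA peak. False NDMA results from DMF depend on coelution.

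The 50 μL injection could erode that separation if it broadened these early peaks. Here the extracts are in water, a weak injection solvent, and the DMF load is only 4 ng, so neither solvent distortion nor overloading is likely. The DMF channel will show directly where it elutes, and an 80 ng/mL DMF-only standard is an easy confirmation.

The expected result is NDMA not detected, reported as below 1 ng/mL in the extract, provided the lowest standard and QCs pass. DMF will give its own clear peak, possibly with a small response in the m/z 75 trace at the same retention time, but it should not produce a reportable NDMA value.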